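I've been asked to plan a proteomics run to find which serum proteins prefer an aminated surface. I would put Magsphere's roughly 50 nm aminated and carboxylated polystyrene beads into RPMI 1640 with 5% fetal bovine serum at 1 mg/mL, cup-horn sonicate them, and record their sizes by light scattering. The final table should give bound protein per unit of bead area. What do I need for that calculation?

My area calculation assumes separate spheres, and sonication would undermine it. In this medium the cup-horn clumps these aminated beads, while the carboxylated ones stay largely single. I could end up reading a difference in accessible area as a protein preference.

Vortexing keeps most of the aminated beads apart initially, though they still aggregate over a day at 37°C. That argues against making them ahead. I'll sonicate only the carboxylated beads, vortex the aminated ones just as the binding incubation starts, and size both then and at collection.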